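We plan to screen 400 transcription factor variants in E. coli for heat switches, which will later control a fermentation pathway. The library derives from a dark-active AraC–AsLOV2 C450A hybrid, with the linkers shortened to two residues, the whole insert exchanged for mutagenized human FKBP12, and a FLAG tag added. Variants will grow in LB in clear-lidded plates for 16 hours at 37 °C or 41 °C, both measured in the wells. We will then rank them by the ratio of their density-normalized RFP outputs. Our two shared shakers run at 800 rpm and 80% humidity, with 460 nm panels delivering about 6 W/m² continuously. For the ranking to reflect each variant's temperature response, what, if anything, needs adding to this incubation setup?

The blue panels catch our attention because the library descends from an AsLOV2 hybrid, so we should ask whether any light sensor remains. C450A prevents the normal flavin adduct from forming, although that alone would not exclude other flavin photochemistry. But the whole insert has been exchanged for FKBP12, which removes the flavin pocket. Neither FKBP12, AraC, the short linkers nor FLAG absorbs appreciably at 460 nm.

Could the light act through the culture instead? Sixteen hours is 16 × 3,600 = 57,600 seconds, so we deliver 6 × 57,600 = 345,600 J/m². Riboflavin in LB and cellular porphyrins can generate some oxidants under blue light, but this dose arrives slowly, and growing E. coli should largely cope with it. RFP absorbs weakly at this wavelength, so bleaching should be slight. Both temperatures receive the same illumination, and we have no evident route for it to favor particular variants.

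The panels could warm the plates, but our temperatures are measured in the wells, so that is already counted. Evaporation may be somewhat greater at 41 °C, though lids and 80% humidity limit it, and matched shaking gives comparable aeration.

We also know that heat can alter growth, plasmid copy number and RFP maturation independently of the transcription factor. Density normalization handles much of the growth difference, and the remaining effects should be broadly shared across a library with the same host and reporter. A common multiplier would shift every ratio without changing their order. Finally, if the tag or shortened linkers alter thermal stability, that is part of the temperature response of the very protein we are selecting.

We can run the incubation as planned, with nothing added. We can be very sure that the ancestral light sensor is gone, and reasonably confident that the ranking will reflect the variants' responses to temperature.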